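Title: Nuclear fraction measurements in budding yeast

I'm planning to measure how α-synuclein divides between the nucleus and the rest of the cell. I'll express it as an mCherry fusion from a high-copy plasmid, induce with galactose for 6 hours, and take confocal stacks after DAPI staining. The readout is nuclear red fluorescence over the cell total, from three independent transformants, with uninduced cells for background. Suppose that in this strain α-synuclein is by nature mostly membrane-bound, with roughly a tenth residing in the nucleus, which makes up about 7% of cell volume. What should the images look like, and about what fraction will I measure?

I'll start with concentration. A tenth of the protein in 7% of the volume makes the nucleus about 1.4 times as bright as the cell average. Since most of the remainder is on membranes, the open cytosol must be well below that average, so the nucleus should be visible against it.

My first worry is that I'm using a roughly 41 kDa fusion to stand in for a 14 kDa protein. Could mCherry keep it out of the nucleus? It will slow passage through the pores, but a protein this size should still exchange over minutes to tens of minutes, against a six-hour induction. mCherry is monomeric and isn't a strong targeting signal, and at the C-terminus it leaves the membrane-binding region free. Cleavage could add a false nuclear pool, but free mCherry would itself put only about a tenth of its signal there, so it would barely move this particular ratio.

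Next I wonder whether the errors really cancel between nucleus and whole cell. Plasmid copy number scales both, and incomplete mCherry maturation largely does too, provided the pools exchange. Uninduced cells may have somewhat different autofluorescence, but that is small beside high-copy galactose expression. Blur doesn't cancel exactly, because the nucleus is only about 2 µm across, and a DAPI mask can miss the nucleolus. Signal lost this way is partly offset by light from neighbouring membranes. I'd roughly estimate a net error of two or three percentage points, provided the mask excludes mitochondrial DNA and the bright membranes aren't saturated.

So I expect a bright cell rim, with cytoplasmic foci in the more strongly expressing cells, a dim cytosol, and a modest diffuse glow over the DAPI-stained nucleus. Summed over the whole stack, the measured nuclear fraction should be about 0.10, roughly 0.07 to 0.13.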